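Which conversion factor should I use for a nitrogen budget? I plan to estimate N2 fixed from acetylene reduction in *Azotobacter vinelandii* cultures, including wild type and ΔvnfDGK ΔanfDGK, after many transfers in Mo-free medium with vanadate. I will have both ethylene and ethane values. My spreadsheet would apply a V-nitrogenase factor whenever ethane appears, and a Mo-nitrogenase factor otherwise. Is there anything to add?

Change that rule, because it would assign V-nitrogenase to a strain that lacks the genes. Once thoroughly Mo-starved with vanadate, your mutant makes about as much ethylene as its parent and the same ethane fraction, a little over half a percent. Ethane therefore cannot choose the factor.

Assay the two strains together in your medium with 1 µM vanadate, both with and without 1 µM Mo. Add cell-free blanks and ΔnifDK, which depends on the alternative enzymes yet gives only about 1% ethane when depleted. Verify the deletions by PCR, measure cellular Mo by ICP-MS, and immunoblot for NifDK, VnfK and VnfG. Expect the depleted mutant to be rich in NifDK and the parent to have little. Treat the mutant as a negative control only if it reads at background while the parent is active.

Do not simply switch an active mutant to the Mo factor, either. Whether its activity supports growth on N2 is not established. Report its result as acetylene reduction, and keep it out of the nitrogen budget until you have direct evidence of how much N2 it fixes.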